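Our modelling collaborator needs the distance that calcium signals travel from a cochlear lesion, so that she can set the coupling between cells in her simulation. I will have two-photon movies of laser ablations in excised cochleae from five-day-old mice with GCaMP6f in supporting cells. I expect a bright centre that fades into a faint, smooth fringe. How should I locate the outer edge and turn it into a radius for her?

Simply thresholding the fringe could inflate the radius, and the fitted coupling with it, because this tissue can brighten after damage without any indicator, on a similar timescale. First ablate several sites in about three indicator-free pups of the same age, with identical settings and analysis. Plot raw fluorescence change against distance for both groups. If the indicator-free curve is negligible, threshold as usual. Otherwise, include that control in every condition, measure only verified expressing cells, and send her the farthest distance at which their signal clearly exceeds it.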